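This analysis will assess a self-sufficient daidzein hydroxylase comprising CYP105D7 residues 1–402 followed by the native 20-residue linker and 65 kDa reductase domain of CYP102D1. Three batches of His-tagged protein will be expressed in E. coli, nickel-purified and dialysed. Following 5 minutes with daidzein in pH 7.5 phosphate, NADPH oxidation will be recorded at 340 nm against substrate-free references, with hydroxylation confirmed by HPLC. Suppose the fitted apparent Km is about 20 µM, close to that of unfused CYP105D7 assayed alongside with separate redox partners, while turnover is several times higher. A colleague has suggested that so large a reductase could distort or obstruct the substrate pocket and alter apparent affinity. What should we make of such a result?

Let's start with sizes. We have a roughly 45 kDa haem domain joined to a 65 kDa reductase, each about 5–6 nm across, by a linker that could extend to about 7 nm. Reductases dock on the proximal face of a P450, whereas substrate enters the distal pocket, so obstruction has no obvious route. If it mattered, we would expect a severalfold shift in Km or poorer turnover, and we see neither. Compensating changes in binding and catalysis are possible, but would require a coincidence.

Next we ask whether anything runs out. Taking rough working values of 0.1–0.5 µM enzyme and 200 µM NADPH, enzyme is at least fortyfold below Km and binds little of the daidzein. The five-minute preincubation consumes nothing without NADPH. At an illustrative 2 µM per minute, a one-minute reading uses 1% of the NADPH and at most a tenth of 20 µM daidzein, giving a measurable fall of about 0.012 absorbance units.

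Could the faster rate be uncoupled oxidation? Our references remove the basal leak, though not any leak stimulated by substrate. To erase a fourfold gain, coupling would have to fall fourfold, which quantifying the HPLC product against NADPH consumed would readily reveal.

We should therefore take the result at face value: fusion leaves apparent Km essentially unchanged and increases turnover, most likely through better electron delivery, with no sign of an obstructed pocket. We should express rates per active P450, quote hydroxylation rates from HPLC, and note that the gain is relative to the particular redox partners and concentrations used.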